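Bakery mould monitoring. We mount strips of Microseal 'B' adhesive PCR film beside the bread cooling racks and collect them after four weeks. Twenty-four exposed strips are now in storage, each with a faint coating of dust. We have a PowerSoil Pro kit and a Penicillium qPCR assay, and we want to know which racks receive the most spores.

The usual approach is to soak spores off with acetone or ethanol and extract the dried residue, but this can erase the entire qPCR signal.

1. Beat a spare strip first, because adhesive that sheds clumps can ruin recovery.
2. Fold a 3 × 1 cm sample loosely, so beads can reach the glue.
3. Bead-beat the film itself in 800 µL of lysis buffer, then purify. This recovers about as much DNA as directly pipetted spores give.
4. Compare spiked film with equal spores alone, because recovery needs confirming for your mould.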